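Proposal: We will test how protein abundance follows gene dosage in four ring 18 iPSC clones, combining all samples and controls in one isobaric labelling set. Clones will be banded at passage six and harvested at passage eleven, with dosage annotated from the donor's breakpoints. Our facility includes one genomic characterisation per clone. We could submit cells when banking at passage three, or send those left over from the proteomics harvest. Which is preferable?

Review: Variation between mass spectrometry runs would normally top my list, but a single labelling set removes it. My concern is the growth that separates describing the material from using it. With anything unstable, a description is good only for the moment of sampling, and each later division is a chance for it to become false.

The unstable element here is the ring, probably because exchanges between its sister chromatids lead to breakage. Rearrangements can appear by passage five, and some lines become mostly euploid by about passage ten. A clean result at banking could therefore precede either new losses or restoration of the deleted ends. The former would suggest that proteins fall without any change in dosage, and the latter that they ignore a deletion.

Send cells from the harvest, and reserve them deliberately. Neither a stable donor profile nor rings in all metaphases can show that an iPSC ring has kept its segments, so each clone needs measuring at passage eleven. Specify a copy-number array with SNP probes. Replace the donor annotations with C = 2 × 2^L, using each segment's calibrated log2 ratio L, and keep intermediate values continuous. Ask the facility also to report chromosome-wide loss of heterozygosity and any trisomy 12 or 17.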